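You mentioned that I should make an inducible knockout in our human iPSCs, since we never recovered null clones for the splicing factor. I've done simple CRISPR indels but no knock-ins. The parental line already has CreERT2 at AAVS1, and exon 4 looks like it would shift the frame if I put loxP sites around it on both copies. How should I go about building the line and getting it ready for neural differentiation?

I'd flox both copies using Cas9 RNPs and one plasmid donor, allowing four to six months.

1. Confirm that exon 4 is in all relevant isoforms and that its loss predicts nonsense-mediated decay. Test CreERT2 with a reporter, since AAVS1 transgenes can silence.
2. Place same-orientation loxP sites 150 to 300 bases outside the exon, disrupting both guide targets. Avoid conserved intronic sequence, which splicing factors often use for autoregulation. Add 800 base arms and an FRT-flanked marker different from the one at AAVS1.
3. Nucleofect about a million cells, recover with ROCK inhibitor, select and pick 50 to 100 clones. If you only get heterozygotes, retarget or make the second allele null.
4. Remove the marker with Flp, reclone, sequence across both arms and check copy number, since deletions can mimic homozygosity. Bank two or three pluripotent, karyotypically normal clones.
5. Confirm that untreated clones match the parent for protein, exon 4 splicing and neural differentiation, since loxP insertion or leaky Cre can lower expression.
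6. Try 0.1 to 1 micromolar 4-hydroxytamoxifen for 24 to 72 hours, then follow deletion and protein loss.

Differentiate by dual SMAD inhibition and induce at your stage of interest, alongside vehicle and treated parental controls. Collect soon after the protein disappears, before undeleted cells take over. If CreERT2 silences, deliver Cre by mRNA or virus.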